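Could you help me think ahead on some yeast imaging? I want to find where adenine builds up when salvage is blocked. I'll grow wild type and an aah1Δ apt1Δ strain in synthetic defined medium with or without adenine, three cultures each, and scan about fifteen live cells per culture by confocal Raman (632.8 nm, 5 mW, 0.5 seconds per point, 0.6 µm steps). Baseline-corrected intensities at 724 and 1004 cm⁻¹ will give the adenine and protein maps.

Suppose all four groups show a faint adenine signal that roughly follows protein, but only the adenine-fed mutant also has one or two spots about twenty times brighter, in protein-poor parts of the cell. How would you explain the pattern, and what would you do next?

Let's draw the faint signal first. The 724 cm⁻¹ band is an adenine ring vibration, so we see it from RNA, ATP and other nucleotides as well as the free base. Ribosome-rich cytoplasm is also protein-rich, which explains a weak signal following protein in all four groups.

Could nucleic acid also make the spots? We would need about twenty times the adenine density of cytoplasm already crowded with ribosomes. Nucleoli and RNA granules are unlikely to manage that, and they would bring protein with them. Our spots are protein-poor.

Next we ask what else differs in the fed mutant. It may grow poorly and accumulate lipid droplets, so a lipid background needn't cancel against the controls. Choline has a nearby band at about 718 cm⁻¹, but droplets are mostly neutral lipid with only a phospholipid skin. Enough lipid to give this intensity would produce overwhelming bands near 1440 and 1650 cm⁻¹, which we can check in the existing spectra. Differences in focus or baseline are also poor candidates for a twentyfold peak that needs both the mutations and feeding, and because we map intensities separately, low protein cannot inflate a ratio.

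So we should read the spots as real local accumulations of adenine or a close derivative, over a normal nucleotide background. The mutant imports adenine but cannot deaminate it or convert it to AMP, and the excess becomes concentrated, plausibly in the vacuole or in dense deposits. Next we should compare full spot spectra, after subtracting nearby background, with dissolved and solid adenine, adenine nucleotides and S-adenosylmethionine. We can then locate the spots against a vacuolar marker such as Vph1-GFP and confirm elevated free adenine by LC-MS. Restoring APT1 or AAH1 should shrink or remove them. Brightness alone won't tell us whether the material is dissolved or aggregated.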